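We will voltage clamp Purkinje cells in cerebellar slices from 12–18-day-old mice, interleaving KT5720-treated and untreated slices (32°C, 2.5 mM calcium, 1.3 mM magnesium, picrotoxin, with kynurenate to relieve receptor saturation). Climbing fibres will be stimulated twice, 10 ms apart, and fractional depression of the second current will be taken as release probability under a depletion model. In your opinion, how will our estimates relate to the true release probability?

In a depletion model, the first stimulus releases a fraction p of the ready vesicles, leaving 1 − p for the second. If the remaining vesicles release with the same probability and current tracks release, then 1 − EPSC2/EPSC1 equals p. Climbing fibres suit this approach because release probability is high and depletion dominates over facilitation. Kynurenate matters because multivesicular release would otherwise saturate AMPA receptors, compressing the first response and hiding some depression.

The model also assumes that emptied sites stay empty between stimuli. If a fraction r refills, the estimate becomes p(1 − r), which is too low. Recovery at this synapse, however, has a fast, calcium-dependent phase lasting many tens of milliseconds or more and a slow phase lasting seconds. As a rough calculation, if half the sites recovered with a 50–100 ms time constant, only 5–10% would refill in 10 ms. A true probability of 0.80 would then read about 0.72–0.76. Refilling would become a serious error at intervals nearer 100 ms, but your interval largely outruns it. The small bias also acts in the same direction in both interleaved groups.

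I would expect your estimates to lie close to the true release probability, perhaps slightly below it, and to support a sound comparison between treatments. Measure the second current after subtracting the tail of the first. If KT5720 lowers release probability, treated slices should show correspondingly less depression.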